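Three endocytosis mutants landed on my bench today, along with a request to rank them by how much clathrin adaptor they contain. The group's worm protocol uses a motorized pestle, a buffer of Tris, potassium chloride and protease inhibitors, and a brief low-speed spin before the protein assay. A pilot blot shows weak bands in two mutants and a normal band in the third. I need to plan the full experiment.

That buffer has no detergent, and the adaptor binds membranes, so the brief spin is really a fractionation. Each mutant could send a different share into the pellet, enough to imitate a twofold drop. Even the normal band could conceal a change. More replicates and a loading control would preserve the same bias.

I'll base the ranking on uncleared samples. For each strain, including wild type, I'll boil about 100 adults in 60 µl of SDS lysis and sample buffer and run about 25 worms' worth.

To explain the pilot, I'll homogenize matched worms equally thoroughly, reserve input, and spin at our usual setting, noting the g-force. I'll make each pellet up to its supernatant's volume, boil both in sample buffer, and run equal volumes. Once the two signals account for the input, I'll calculate p = pellet/(pellet + supernatant).

Related mutants needn't behave alike, so each gets its own p from independent preparations. Wherever p rises and the total holds, I'll call it redistribution. I'll trust cleared extracts only if p proves negligible or equal across strains.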